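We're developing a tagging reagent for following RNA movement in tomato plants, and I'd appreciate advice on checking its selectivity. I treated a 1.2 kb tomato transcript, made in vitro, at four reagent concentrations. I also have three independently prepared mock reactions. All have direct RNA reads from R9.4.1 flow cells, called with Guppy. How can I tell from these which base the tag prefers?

Your reads come from currents shaped by roughly five nucleotides at a time, which Guppy translates into ordinary bases. A tag can therefore cause miscalls beyond its own position. U is especially error-prone, and it can show the largest overall increase even with tags on C. Whole-transcript rates could give you the wrong selectivity, even after mock subtraction.

I would work site by site. Find the fraction of mismatches among matched and mismatched calls, then deduct the average mock fraction for that exact site. Use the mock replicates to decide what depth is adequate and how large a change is believable.

Next, order the sites by excess error and inspect the first and last 5%, about 60 each. Look for a base that is commoner among the first than among the last or across the transcript. Try 2% and 10% too, and make sure mock against mock favors nothing.

Seek support from indels and the size of dwell shifts in five-base windows centered on your candidate. The approach is unvalidated for your reagent, so include standards with known tagged bases.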